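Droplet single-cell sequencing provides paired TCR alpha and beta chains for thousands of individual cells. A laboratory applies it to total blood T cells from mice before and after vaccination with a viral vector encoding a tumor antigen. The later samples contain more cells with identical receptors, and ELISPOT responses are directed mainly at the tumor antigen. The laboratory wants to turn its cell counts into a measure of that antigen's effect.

Begin with how the counts arise. Clone i starts with n_i cells and grows by a factor g_i, so its sampled frequency is approximately p_i = n_i g_i / Σ n_j g_j. Effective diversity is D = exp(−Σ p_i ln p_i).

Neither expression records why a clone grew, and pairing the chains does not supply that information. Growth provoked by the vector preparation lowers D just as antigen-driven growth does, and can by itself produce a comparable fall. ELISPOT provides no correction, because it omits cells that recognize untested targets or do not secrete the measured cytokine.

Thus each mouse's L = log10(D_after/D_before) reflects antigen, preparation, handling and time together. Isolating the first requires mice that experience the other three. Sequence empty-vector recipients matched in production, dose, route and schedule, subsample to equal cell numbers, and calculate Δ = mean L(vaccine) − mean L(empty).

Only a Δ that is negative beyond between-mouse variation supports additional narrowing by the antigen. Because different frequency distributions can share one D, a Δ near zero leaves an antigen response possible. Therefore, also compare V/J usage and the fraction of cells in clones above 1% between groups.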